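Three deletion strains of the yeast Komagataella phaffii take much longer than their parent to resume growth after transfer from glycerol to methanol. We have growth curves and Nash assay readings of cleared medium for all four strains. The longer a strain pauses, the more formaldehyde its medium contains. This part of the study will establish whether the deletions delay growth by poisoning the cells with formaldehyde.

Every formaldehyde reading so far comes from outside the cells, whereas the hypothesis concerns the inside. A strain that loses metabolites too readily can lag and release several times more than its parent while keeping a normal internal pool. The correlation therefore fits either poisoning or carbon loss, and our primary outcomes will be internal concentration and viability.

1. We will inoculate all four strains into the same batch of methanol medium near OD600 0.2, so that stalled cultures yield enough biomass.
2. Every two to three hours throughout the lag, we will withdraw over 5 mL, record OD600 and plate for colonies. Early samples matter because internal peaks can precede external ones by hours.
3. We will promptly pellet 5 mL at 16,000 × g, removing all supernatant for Nash and formate assays.
4. Pellets will be resuspended in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. They will receive five one-minute rounds of bead-beating, each followed by two minutes on ice, and then a clearing spin.
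5. Triplicate 50 µL lysate samples will react for 20 minutes with 50 µL of 34 mM Purpald in NaOH. After adding a fixed volume of 33 mM sodium periodate, we will read at 550 nm against fresh 0.1–100 µM standards.
6. Internal concentration will equal lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume from microscopy).

Levels above the parent's, coinciding with falling viability, will support toxicity. Normal levels and stable viability, with high external formaldehyde and formate, will suggest carbon loss.

These interpretations are correlational and derive from a few bacterial mutants, so we will apply no fixed cutoffs. A pilot will check yeast breakage, spike recovery, medium carryover and parental signal above blank. We will report whole-cell averages, since lysis mixes the compartments.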